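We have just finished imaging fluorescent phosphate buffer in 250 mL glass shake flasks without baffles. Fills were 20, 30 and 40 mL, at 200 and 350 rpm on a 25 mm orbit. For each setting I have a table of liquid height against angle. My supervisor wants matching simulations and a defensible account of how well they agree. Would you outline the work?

Your curves arise as a rotating pool climbs from the rounded base onto the cone and drains back, leaving a thin film. On real glass that passage is smooth. A model made from a quarter torus and a cone puts a kink in the path, which can pull the crest and tail down by as much as 15 mm or so. Static estimates miss this because the wall shifts by only a fraction of a millimetre.

Your first and most important task is therefore a tangent profile. Obtain the largest internal radius R, corner radius r and cone angle α from vertical. Carry the curve through 90° + α, ending at radius R − r(1 − cos α) and height r(1 + sin α).

Next, drive a volume-of-fluid model with gravity plus a horizontal acceleration (2πn)²d₀/2 that rotates at the shaking frequency n, in revolutions per second, for orbit diameter d₀. Choose k-ω SST and wall cells of 140 µm. Assuming laminar flow may lose about half the power. The film, roughly 50 µm thick, can stay unresolved.

Then find where liquid fraction passes through 0.5, and plot that height against angle from the centrifugal force. Repeat between about 0.05 and 1 mm from the wall, stepping inward past any flat film trace until the outline stops changing.

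Report the leading edge, crest and tail individually. Crests should agree or fall short by up to 3 mm. Tails are harder to locate because they fade into film, but a sagging tail with a shoulder at the junction calls for inspecting the geometry. Adjusting wetting is unlikely to help.

Finally, integrate viscous and turbulent dissipation and check their sum against P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2), where d = 2R, Re = ρnd²/η, V is fill volume, ρ is density and η is viscosity, all in SI units.

Your settings lie within the validated range. Little is known about how the kink's effect varies with fill and speed, so simulate both profiles before quoting a figure for it.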